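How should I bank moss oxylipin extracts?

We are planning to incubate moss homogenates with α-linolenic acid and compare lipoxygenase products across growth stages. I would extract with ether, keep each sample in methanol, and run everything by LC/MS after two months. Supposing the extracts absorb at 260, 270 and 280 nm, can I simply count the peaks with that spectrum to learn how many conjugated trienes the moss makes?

Test the storage solvent before you start the bank, because a peak in a stored extract need not have been made by the moss. With the Fusarium oxysporum enzyme FoxLOX and α-linolenic acid, extracts handled in methanol contain two 9-methoxy-16-hydroxy trienes in a 1:1 ratio. Methanol probably opens an allylic epoxide, though that explanation is unconfirmed. The pair is known only from that fungal system, so for moss this procedure is a starting check.

1. Prepare a fresh ether extract and record its UV spectrum. The three bands you describe are your cue to look for methoxy compounds alongside diols.
2. Divide the extract three ways before it meets any methanol. Leave the acids unesterified.
3. Inject one part right away, using a water and acetonitrile gradient. This is the most important sample, so make sure both the workup and the eluent are free of methanol.
4. Put the second part in methanol and the third in dry acetonitrile, side by side at the same temperature.
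5. Run each on that same gradient after minutes and again after several days. Brief exposure cannot be assumed harmless.
6. In negative mode, look for two similar peaks at m/z 323, the calculated value for the FoxLOX pair. The corresponding diols appear at 309. Moss can also supply its own fatty acids, so watch for new peaks 14 mass units above other triene diols.
7. If you need identities, separate the reduced methyl esters on silica and examine their trimethylsilyl ethers by GC/MS before and after hydrogenation.

If the methanol portion keeps matching the fresh one, proceed with methanol and recheck it as storage lengthens. If methoxy peaks grow only there, list them as probable solvent artifacts and drop methanol, including from the workup if they appear within minutes. In that event, analyze each growth stage promptly while you test whether dry acetonitrile at −80°C holds the fresh profile.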